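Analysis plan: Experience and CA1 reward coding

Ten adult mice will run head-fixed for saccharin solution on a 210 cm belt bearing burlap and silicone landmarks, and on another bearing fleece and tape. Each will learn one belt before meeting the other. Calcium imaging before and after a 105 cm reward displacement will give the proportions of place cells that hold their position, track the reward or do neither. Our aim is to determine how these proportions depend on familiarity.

The primary contrast will compare each mouse's first-belt baseline, recorded before any switch, with its second belt after an equal number of laps. First exposure alone cannot isolate novelty, because a second environment may acquire a predominantly goal-referenced map that training does not reverse. An initial rise that subsides will support novelty. One that endures, exceeding changes in first-belt controls, will support history. The trained belts will never be combined. Because evidence for an enduring bias is preliminary and varies by laboratory, we will test for it in our apparatus.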